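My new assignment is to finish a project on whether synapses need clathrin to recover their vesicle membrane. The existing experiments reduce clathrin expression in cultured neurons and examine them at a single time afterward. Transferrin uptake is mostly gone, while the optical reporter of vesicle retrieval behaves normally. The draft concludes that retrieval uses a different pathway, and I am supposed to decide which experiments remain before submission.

First I need to know how much clathrin is left. The draft treats the transferrin block as proof of adequate depletion, but transferrin uptake fails early. With roughly a quarter of the protein remaining, I would expect exactly these observations. With an eighth, I would expect retrieval to slow severalfold, even at body temperature.

So the priority is a time course reaching at least 90% loss, sampled daily once loss approaches 70%. At each point I'll divide background-subtracted clathrin staining in treated cells by that in untreated neighbors, and run both assays on sister coverslips. I'll scale the pHluorin traces as (F − baseline)/(peak − baseline) and take their initial decay slopes. Then both readouts go on a graph against residual protein.

If retrieval fails, I'll test wild-type rescue, acid quenching of the lingering signal, and the levels of other endocytic proteins. If it holds, I can only say that it tolerates the loss we achieved. Findings are mixed across labs, so I must check where our own curve falls before rewriting the conclusion.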